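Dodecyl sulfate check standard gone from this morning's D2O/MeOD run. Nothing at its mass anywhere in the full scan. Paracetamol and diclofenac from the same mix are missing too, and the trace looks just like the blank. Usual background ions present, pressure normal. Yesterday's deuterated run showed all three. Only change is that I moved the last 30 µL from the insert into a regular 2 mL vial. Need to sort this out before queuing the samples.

The needle almost certainly isn't reaching the liquid. In a regular 2 mL vial, 30 µL barely wets the bottom, and the needle usually stops a few millimetres above it. Injecting air would explain all three compounds disappearing while the background and pressure stay normal.

1. Move what you can recover into a conical insert, or make a fresh 100 to 200 µL of the mix. A brief spin helps collect the old solution. Flick out any bubble in the tip of the insert.
2. Check that the vial position and injection volume match the sequence, and use yesterday's needle height. Don't lower the needle to chase the film, as it may hit the glass.
3. Purge the autosampler syringe or metering device to clear any air, then inject once. If all three peaks return at about yesterday's areas and mass shifts, queue the samples.

If you reused the old solution and the peaks are weak or absent, try fresh mix, since so little liquid is easily lost through transfer or evaporation. If a properly filled vial also looks blank, watch an injection to confirm that the needle enters the right vial and the valve switches, then check for a blocked needle or a leak at the seat. Infusing the mix directly will show whether the MS can see it. You can do this troubleshooting in ordinary solvents to save the deuterated ones.

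When checking the masses, remember that dodecyl sulfate stays at m/z 265.148 in negative mode because its anion has no exchangeable hydrogens. It confirms the injection, but you need the other two to confirm exchange. Their deprotonated ions should each gain one deuterium, giving about m/z 151.062 for paracetamol and 295.016 for diclofenac.

For the queue, use inserts for anything below about 500 µL, and repeat the check standard at the end with enough volume for both injections.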